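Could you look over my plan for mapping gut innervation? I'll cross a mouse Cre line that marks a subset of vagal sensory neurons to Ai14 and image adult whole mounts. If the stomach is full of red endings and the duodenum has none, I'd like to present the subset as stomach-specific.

Add viral tracing before making that claim. In the brain, reporters can label one pathway abundantly yet leave a virally traceable one blank, so don't let gastric endings vouch for an empty duodenum.

Inject Cre-dependent GFP AAV into one nodose ganglion per mouse, covering both sides across animals and including strongly expressing injections. After about four weeks, search the duodenal wall and its vagal branches. Accept endings if the green somata are reporter-positive and a matching Cre-negative injection yields nothing. Otherwise, retry with less virus. If none appear, report "not detected," with injection sites and sizes.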